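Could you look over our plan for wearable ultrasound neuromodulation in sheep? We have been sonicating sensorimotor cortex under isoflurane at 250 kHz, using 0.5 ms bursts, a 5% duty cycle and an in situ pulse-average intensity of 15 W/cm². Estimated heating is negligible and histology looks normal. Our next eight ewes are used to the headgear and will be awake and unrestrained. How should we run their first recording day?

Begin by finding each ewe's own intensity. Most awake sheep may shake their heads or lurch at your setting, even after acclimation. Normal histology says nothing about sensation. The cause is uncertain, although the scalp does meet the beam before the skull weakens it.

Before recording, sonicate each ewe for about ten seconds on video. If she reacts, lower the intensity and repeat until she stays undisturbed. Expect to finish near 5 W/cm² in situ, a third of your present value, and occasionally near 1.5. With skull transmission of about 0.26, reaching 5 takes roughly 19 W/cm² in free water. Test any other pulsing scheme separately.

Log her final intensity, use it for her off-target control too, and randomize on-target, off-target and no-ultrasound sessions.

Suppression can still be detected at the reduced dose. Check with bilateral electromyography during steady walking, looking for a reversible contralateral drop of a few percent that the controls lack. These figures rest on limited evidence, so let each ewe's behavior settle her dose.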